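Living cells start responding to an experiment before the experimenter starts measuring. Cells from blood vessels, for example, often make little protein from DNA put into them, probably because it trips an immune alarm. The instinctive fix, adding more DNA, helps only erratically.

Microbiologists face something similar when counting Candida yeast that lack the protective sugar trehalose. Diluting these mutants in standard saline kills some, probably through osmotic shock, so the culture appears less viable than it was. The proposed mechanisms differ, but each procedure probably creates what looks like a shortcoming of the cells.

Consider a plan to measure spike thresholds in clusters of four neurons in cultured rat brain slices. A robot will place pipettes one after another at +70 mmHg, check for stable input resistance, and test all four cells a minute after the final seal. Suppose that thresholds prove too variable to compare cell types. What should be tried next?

All four cells are tested just after their surroundings have been prodded, and cells that react unevenly to handling will look inherently variable. Pipette placement occupies the position of the DNA delivery or the dilution. If it lowers some thresholds, recording more clusters would only give a more precise estimate of a biased average.

There are grounds for suspicion. In dense rat cortical cultures at room temperature, a pipette's outflow and touch start a calcium wave that reaches roughly a third of nearby neurons. These become more excitable for minutes while their input resistance stays the same. Whether slices do likewise is untested. And although a better diluent can help the yeast, putting bath solution in the pipette doesn't remove this mechanical trigger.

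The next thing to try is time. Program the lowest pressure that keeps tips clean and a ten-minute pause after the last seal or failed attempt, before any measurement, including cell-attached spike counts. Check it in pilot pairs by comparing a settled cell's threshold before a neighbour is sealed and two, five and ten minutes afterwards. If sealing is responsible, some thresholds should dip and recover. Give every cluster the same pause, long enough to cover that recovery.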